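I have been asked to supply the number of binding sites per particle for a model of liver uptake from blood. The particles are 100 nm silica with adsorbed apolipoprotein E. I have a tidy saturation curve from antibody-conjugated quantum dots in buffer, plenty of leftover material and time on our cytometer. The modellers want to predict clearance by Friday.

The usual move is to hand over the buffer plateau, but that could overstate accessible sites ten- to twentyfold. In 50% plasma I should expect only 5–20% of the fluorescence and 5–10% of the count, even with free apolipoprotein E removed and the coating intact.

So I need parallel titrations in buffer and depleted plasma, agitated for an hour at 37 °C and read unwashed. Single particles will vanish into noise, so I will concentrate them until side scatter clears the blank, then hold that concentration and all settings fixed. I will compare background-subtracted Hill plateaus and calibrate counts by reading washed particles on both cytometer and fluorimeter against same-batch dots.

Two controls will explain any drop. Plasma exposure, washing and then labelling in buffer tests whether epitopes remain. Labelling, washing and then adding plasma tests the optics. If both match buffer and residual free target is negligible, binding is hindered, probably by loosely associated proteins.

Those percentages rest on few targets, so I will send my own plasma estimate, noting that antibody access does not establish uptake.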